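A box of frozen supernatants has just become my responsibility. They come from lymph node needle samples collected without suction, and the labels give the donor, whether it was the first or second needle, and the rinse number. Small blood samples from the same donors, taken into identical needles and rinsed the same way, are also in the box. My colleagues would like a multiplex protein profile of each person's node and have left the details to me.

I will pull needle two, rinse one, and keep it unpooled. Needle one is tempting because it met undisturbed tissue, but it tends to give weaker, more scattered profiles, and after roughly hundredfold dilution I cannot spare signal. Redness alone will not disqualify a tube. The blood samples share that dilution, so I will run them alongside and count proteins detected only in the aspirate under a common rule. Evidence here is sparse and confined to healthy neck nodes, so I will first check both needles' initial rinses for yield and consistency.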